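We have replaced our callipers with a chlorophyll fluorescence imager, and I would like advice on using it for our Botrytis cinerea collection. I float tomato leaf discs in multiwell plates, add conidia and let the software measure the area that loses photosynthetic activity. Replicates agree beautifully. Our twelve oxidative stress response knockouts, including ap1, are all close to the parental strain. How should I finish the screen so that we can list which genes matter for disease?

A mutant's measured virulence depends on the tissue it infects, however precise the camera. Cut tomato tissue may leave detoxification mutants, ap1 included, looking deceptively normal.

Image all strains side by side on your discs and attached bean, Nicotiana benthamiana and Arabidopsis leaves. Add attached tomato, since detachment and species effects remain unresolved. Normalise to the parent within host and run, then test strain × host, accounting for run and plant. List genes by host when that interaction is supported.

Finally, retest weakened strains on normal and burst-impaired Arabidopsis. Proportionally greater recovery than the parent's points to host oxidants.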